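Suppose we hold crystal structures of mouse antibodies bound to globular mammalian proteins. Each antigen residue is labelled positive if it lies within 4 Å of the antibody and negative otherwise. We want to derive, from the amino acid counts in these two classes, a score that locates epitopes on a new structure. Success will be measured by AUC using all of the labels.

The negatives here mix two populations, surface and core. With buried fraction f, their amino acid frequencies are b = (1 − f)s + fc. For epitope frequencies e, the log-odds are therefore

L = log(e/b) = log(e/s) + log(s/b).

Epitopes resemble other surface, so the first term is weak. The second carries surface-versus-core composition. Excluding buried negatives sets b = s and erases it. Geometric exposure measures something different and substitutes only partly. Hence, estimate b from all negatives, and score each residue by a distance-weighted sum of L over its spatial neighbourhood.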